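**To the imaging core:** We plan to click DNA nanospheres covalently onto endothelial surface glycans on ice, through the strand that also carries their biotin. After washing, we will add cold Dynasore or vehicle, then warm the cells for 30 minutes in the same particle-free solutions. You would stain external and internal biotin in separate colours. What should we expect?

**Reply:** Whenever an inhibitor is used to isolate one step, we ask whether it could alter another that feeds the same signal. The glutamate receptor blocker DL-AP5, for instance, also boosts an acid-sensing channel in mildly acidic conditions, confusing neuronal recordings. With nanospheres, endocytosis inhibitors given beforehand can reduce attachment, so that surface and internal signals drop together.

That requires the drug to have a say in how much label attaches. Yours is covalently bound before the drug arrives, and the medium supplies no more. Both groups therefore start with the same stock, and label denied entry stays outside.

To the extent that Dynasore slows entry, expect less internal signal and more remaining surface signal than with vehicle. Send the coverslips as planned, and we will run our standard stain.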